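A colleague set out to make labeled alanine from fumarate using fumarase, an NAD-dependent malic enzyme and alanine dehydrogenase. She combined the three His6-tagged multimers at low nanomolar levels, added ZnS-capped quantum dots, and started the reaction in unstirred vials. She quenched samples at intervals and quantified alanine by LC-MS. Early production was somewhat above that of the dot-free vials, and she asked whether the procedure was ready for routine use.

The measurement is suitable, but combining the proteins beforehand may have cost her throughput. Whether alanine is read optically or by mass, these multimers join the dots into clusters as soon as they meet. Their order of arrival probably decides how close each sits to the enzyme that feeds it. The expected ranking is forward order first, premixed second and reverse last.

She should place dots in buffer and add fumarase, followed by malic enzyme, followed by alanine dehydrogenase, with gentle mixing and a 10-minute rest after each. A second set of vials should alternate a third of the dots with each successive enzyme, beginning with dots and resting 10 minutes between additions. This can lift flux again, presumably because new surface captures more protein.

Experience across laboratories is uneven, so she needs her own comparison before switching. Both sets belong beside her original and dot-free preparations, three vials apiece, with enzyme concentrations and the last incubation matched. She should leave them unstirred, sample early, when channeling matters most, and adopt whichever accumulates alanine fastest.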